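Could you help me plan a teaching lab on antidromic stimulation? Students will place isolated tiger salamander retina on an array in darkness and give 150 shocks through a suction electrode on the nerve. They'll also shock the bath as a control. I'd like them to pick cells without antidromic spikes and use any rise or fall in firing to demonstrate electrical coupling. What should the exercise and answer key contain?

A nerve shock sends spikes backward into the retina, where they arrive at about 5 ms. Firing can then rise for tens of milliseconds and fall for hundreds. The fall is circuit feedback, requiring both coupling and inhibition. The rise usually persists when either is blocked, so an answer key crediting it all to coupling could mislead. A quiet bath control and a missing antidromic spike do not prove that it comes from other cells.

Have students select cells firing above 1 Hz, then score rise and fall separately in those same cells before and during 100 µM meclofenamic acid. Another bench should do likewise with 100 µM picrotoxin plus 1 µM strychnine, prepared by staff.

Give the key three branches. If only the fall disappears, coupling alone is unlikely to explain the rise, and calling it intrinsic would first take confirmed uncoupling and glutamate blockers. If both disappear with baseline firing and antidromic spikes intact, consider coupling for both. If the fall remains, verify the block independently. Award full marks for a separate, supported conclusion about each phase.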